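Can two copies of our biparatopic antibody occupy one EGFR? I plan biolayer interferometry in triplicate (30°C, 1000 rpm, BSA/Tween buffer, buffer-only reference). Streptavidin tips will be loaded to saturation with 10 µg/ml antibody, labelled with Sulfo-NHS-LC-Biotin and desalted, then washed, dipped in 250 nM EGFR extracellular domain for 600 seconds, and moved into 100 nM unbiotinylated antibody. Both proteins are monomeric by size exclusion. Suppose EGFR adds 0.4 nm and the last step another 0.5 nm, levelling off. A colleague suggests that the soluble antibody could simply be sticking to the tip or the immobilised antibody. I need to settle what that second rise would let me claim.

I start from what this sandwich format was built for: ordinary monospecific antibodies and a monomeric antigen carrying each epitope once. It relies on the antigen being single and on the second antibody having nothing else to bind. My antibody has two specificities, so a copy holding EGFR by one epitope can leave the other free, and pairing with itself is reasonable. EGFR dimers could give the same signal, but mine is monomeric, and the unliganded ectodomain dimerises very weakly. A rise this large would need much of it to be dimeric.

Could the soluble antibody just be sticking? It has no biotin, the tips are already saturated, BSA and Tween are present, and size exclusion argues against strong self-association. I would expect sticking at 100 nM to give a small drift, whereas it would have to supply most of a 0.5 nm rise that levels off. My buffer-only reference doesn't test this, so a loaded tip that skips EGFR would answer my colleague directly, but I expect it to stay nearly flat.

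The sizes fit too. Taking roughly 150 kDa for an IgG-sized antibody and 90 kDa for the glycosylated ectodomain, I get about 0.75 added antibodies per captured receptor, although shift tracks mass only loosely.

I can therefore claim that two copies of the antibody can occupy one EGFR ectodomain at once, most plausibly through its two different epitopes. That doesn't establish that this arrangement dominates in solution or on cells, or exclude one antibody engaging both epitopes under other conditions.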